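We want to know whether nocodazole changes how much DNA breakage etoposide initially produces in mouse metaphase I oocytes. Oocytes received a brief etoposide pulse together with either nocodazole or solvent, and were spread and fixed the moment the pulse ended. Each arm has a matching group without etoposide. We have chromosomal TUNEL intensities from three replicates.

Signal above baseline is roughly the number of DNA ends multiplied by the fraction labelled. A ratio of signals therefore tracks breakage whenever both arms share that fraction. It probably drops when damaged oocytes spend a recovery period without microtubules, because their bivalents become disorganised. These oocytes were fixed as the pulse ended, with no recovery, and TUNEL still responds at that point in nocodazole. The fraction can therefore be cancelled. Subtract each arm's undamaged mean from its damaged mean, divide the nocodazole increase by the solvent increase, and summarise that ratio across replicates.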